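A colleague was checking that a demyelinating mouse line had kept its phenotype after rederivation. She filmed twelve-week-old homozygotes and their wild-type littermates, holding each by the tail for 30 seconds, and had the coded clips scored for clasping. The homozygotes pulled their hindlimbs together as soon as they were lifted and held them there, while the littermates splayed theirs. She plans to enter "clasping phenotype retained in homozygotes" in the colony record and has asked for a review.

Look first at when the legs closed, because that decides whether 30 seconds was enough. Here they closed on lifting and stayed closed, so the brief test answers her question.

Duration becomes a problem when mice look normal in a short test and someone wants to call them unaffected. Mildly neuropathic animals, such as some heterozygotes or young adults, can remain spread for a minute or two and narrow only gradually. Such a case calls for one continuous, filmed six-minute suspension, with hindlimb angles measured at 1–2 and 4–5 minutes. Her homozygotes have already shown the sign, and hanging them longer would add stress without improving detection.

She can finish in the ordinary way:

1. Confirm that the scorer did not know the genotypes and applied one definition of clasping to every clip.
2. Check that the abdomen and both hindlimbs are visible, so that twisting or climbing has not been mistaken for clasping.
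3. Verify that the littermates were handled in the same way. Their open posture argues against a handling artifact.
4. Tabulate the scores by genotype, counting each mouse once.
5. Enter the result together with the age, the number of animals, the 30-second duration and the immediate onset.

Closure from the outset suggests severe impairment, although it does not identify the cause, since disorders of the brain and spinal cord can also produce clasping. If she later wants to claim that the peripheral neuropathy itself is unchanged, she will need supporting evidence such as nerve conduction and rotarod performance. Her proposed entry claims only that the homozygotes still clasp. The recordings support that statement, and she should go ahead with it.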